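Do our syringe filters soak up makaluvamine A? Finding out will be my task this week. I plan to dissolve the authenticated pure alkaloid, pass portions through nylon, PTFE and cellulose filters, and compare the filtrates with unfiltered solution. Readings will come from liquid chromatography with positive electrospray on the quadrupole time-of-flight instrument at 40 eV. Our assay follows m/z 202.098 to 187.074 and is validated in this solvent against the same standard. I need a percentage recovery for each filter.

The two masses differ by a methyl radical, so I should think about what I am asking that fragment to do. Methyl loss misleads when someone uses it to decide whether an unidentified makaluvamine is N-methylated. With this kind of instrument and energy, makaluvamine I gives off •CH₃ and CH₄ although it has no methyl group.

Here, though, I am putting one authenticated compound into the tube myself and measuring it against its own standard with a validated transition. No structural conclusion hangs on the fragment. Its area tracks the amount of makaluvamine A whichever carbon leaves, so the ordinary assay is right.

My steps will be these:

1. I will prepare one working solution in the validated solvent, near the upper middle of the assay's range, so that depleted filtrates remain measurable.

2. I will set aside three unfiltered portions and pass equal volumes through three fresh filters of each material. I will handle them as we do real samples, including discarding the same initial volume.

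3. I will make the normal calibration series from the makaluvamine A standard, along with solvent blanks.

4. I will inject the calibrants and then the samples in mixed order, so that drift cannot masquerade as a difference between filters.

5. I will integrate the 202.098 to 187.074 signal at the assay's retention time and convert areas with the calibration line: concentration = (area − intercept) / slope.

6. For each filter, I will calculate recovery (%) = 100 × filtrate concentration / mean unfiltered concentration, and then report the mean and spread for each material.

I will book the instrument, run the assay as written, and recommend the filter that gives the highest consistent recovery.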